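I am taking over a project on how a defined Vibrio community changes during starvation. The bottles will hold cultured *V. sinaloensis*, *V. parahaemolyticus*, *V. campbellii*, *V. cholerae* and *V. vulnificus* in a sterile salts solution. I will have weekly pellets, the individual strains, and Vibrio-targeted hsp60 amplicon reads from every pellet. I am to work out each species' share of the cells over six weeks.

My first need is a link between reads and cells. With cultured vibrios, this assay exaggerates *V. cholerae* and *V. vulnificus*: expect somewhat more than twofold at a tenth of the cells each, easing to roughly 1.3-fold near a third. *V. sinaloensis* goes severalfold the other way. It could dominate a bottle and still trail in my table.

Could I just halve the two species that have hsp60 on both chromosomes? No, because the extra copy is only a candidate cause, as are primer affinity and DNA recovered per cell, and it can't explain the whole spread. Moving to 16S won't rescue me, since that underrepresents *V. cholerae*.

So the main work is making standards. I'll count cells of each strain and prepare an even mixture and several uneven ones, all replicated. They must go through the same extraction and PCR as the pellets. The sizes I have in mind come from one protocol, and agreement among my bottles would tell me nothing about my own bias. The behavior of those two species when rare is also unsettled, so I'll make them scarce in some uneven mixtures.

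For assignment, I'll trim genome-derived references to the amplicon, keep both copies where they exist, and pool their reads within species. Reads must reach 90% identity to a Vibrio reference.

Then I'll set the standards' read shares against their cell shares. If the mismatch could change my account of the time course, I'll try efficiencies from the even mixture, with e = read share / cell share. For each pellet, I'll divide read shares by e and rescale them to sum to one. Any strain I can't calibrate gets a range of values.

That only works if relative efficiencies hold steady, so I'll test it on the uneven standards first. If it recovers them, I'll report estimated cell shares. If not, I'll plot read shares and flag *V. cholerae* and *V. vulnificus* as possible overestimates.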